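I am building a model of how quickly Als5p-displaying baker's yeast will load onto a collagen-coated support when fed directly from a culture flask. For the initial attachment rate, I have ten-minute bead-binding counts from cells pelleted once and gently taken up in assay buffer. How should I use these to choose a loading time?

Remeasure binding on never-centrifuged cells before choosing any loading time. Als5p is force-activated, and one pelleting with gentle resuspension can add more than half again to initial binding. Your feed skips that step, so the model could recommend too short a time.

Grow cells in buffered medium that also serves for loading, pipette them slowly into the same bead assay, and fit the rate to those counts. Do not apply a borrowed correction factor, because the effect's size is thinly documented. Assaying spun cells alongside, in the same medium, will reveal yours.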